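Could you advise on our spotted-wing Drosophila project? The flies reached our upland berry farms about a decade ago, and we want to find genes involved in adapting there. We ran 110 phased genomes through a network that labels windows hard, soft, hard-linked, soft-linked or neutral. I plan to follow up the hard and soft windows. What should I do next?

Retrain before choosing, because favored alleles may still be spreading. Networks taught only completed sweeps usually label even centered partial hard sweeps as linked, seldom soft, so you would discard them.

Add partial hard, partial soft and a linked class for each. Simulate about 2,000 examples per class under your flies' history, drawing partial sweeps' final frequencies uniformly from 0.20 to 0.99. That should retrieve most partial hard sweeps while barely hurting the existing classes. Other labs report mixed results, so compare both networks' held-out confusion matrices across all nine simulated categories.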